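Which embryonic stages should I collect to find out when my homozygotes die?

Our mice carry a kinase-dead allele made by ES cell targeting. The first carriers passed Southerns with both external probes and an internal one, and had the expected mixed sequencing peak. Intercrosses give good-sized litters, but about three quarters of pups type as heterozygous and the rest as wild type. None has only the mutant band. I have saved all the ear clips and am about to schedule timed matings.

Test those ear clips first, because your homozygotes may be alive. Targeting sometimes creates a tandem duplication with a normal copy next to the engineered one. When it outspans the probed fragments, validation looks perfect, and homozygotes keep a normal band that gets them scored as heterozygotes.

Recessive lethality predicts two thirds carriers among survivors. Hidden homozygotes predict three quarters, although modest pup counts cannot separate these well.

Use digital PCR on a sequence adjacent to the mutation and present in both versions. For each pup, compute 2 × (pup target/reference) ÷ (wild-type target/reference).

- If all apparent heterozygotes have two copies, replacement is supported. Start collecting at midgestation and move earlier or later as needed.
- If they split into three and four copies, you have duplication heterozygotes and living homozygotes.

Measure total copies, since a 1:1 allele ratio fits both clean heterozygotes and duplication homozygotes.

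If you find four-copy mice, sequence one's genome and check for normal transcript and protein. Their survival would not show that kinase activity is dispensable.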